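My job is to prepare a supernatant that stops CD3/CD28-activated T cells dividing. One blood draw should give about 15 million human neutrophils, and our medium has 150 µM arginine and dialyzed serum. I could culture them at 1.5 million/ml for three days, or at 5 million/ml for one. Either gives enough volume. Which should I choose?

The totals are similar in cell-days, but I'd be trading time for concentration in a mixture. That is unsafe when its components pull in opposite directions at different speeds. Adding cells supplies more of the quick component too, while the slow one may still have work to do.

For neutrophils, the quick component is a small T cell stimulant, released within minutes. The slow one is arginine removal by arginase. At 24 hours, enhancement actually rises with density, so the crowded culture would give me the opposite of what I need, however good its enzyme reading.

Conditioning time decides the direction, with suppression dominating after about 48 to 72 hours. I'll take three days at 1.5 million/ml and measure arginine at harvest, treating 25 µM as a rough guide. A parallel culture with 1 mM nor-NOHA from the start should overshoot control.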